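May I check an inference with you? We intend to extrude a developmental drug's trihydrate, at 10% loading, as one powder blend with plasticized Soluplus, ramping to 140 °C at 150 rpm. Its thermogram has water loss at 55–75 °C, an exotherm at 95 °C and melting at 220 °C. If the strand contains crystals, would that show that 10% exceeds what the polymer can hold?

Your drug may change twice before the carrier is fluid enough to take it up. Whenever a readily dissolved form comes and goes that early, leftover solid may reflect bad timing as much as limited capacity.

That exotherm suggests that dehydration leaves disorder, which ends near 95 °C. This is probably why preblending wastes the advantage of carbamazepine dihydrate. For your compound it is only a suspicion, but you might reject a workable loading.

Test it by giving the hydrate a ready-made melt. Melt the polymer and plasticizer upstream, cool to about 65 °C, and check that viscosity is roughly 1,000–10,000 Pa·s. Feed the trihydrate there, separately, right before a 90° kneading block, and repeat with anhydrous drug. If the preblend wastes useful disorder, polarized light should reveal fewer crystals from the separately fed hydrate than from either the preblend or that control.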